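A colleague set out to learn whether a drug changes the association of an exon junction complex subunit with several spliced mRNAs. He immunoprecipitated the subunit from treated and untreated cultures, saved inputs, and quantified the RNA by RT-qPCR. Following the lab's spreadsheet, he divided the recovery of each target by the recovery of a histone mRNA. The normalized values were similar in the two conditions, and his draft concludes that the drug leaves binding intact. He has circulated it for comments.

Using an intronless mRNA as background is customary, but it assumes that the protein leaves that RNA alone. In human cells, eIF4A3 and Casc3 crosslink above control to single-exon RNAs, histone messages included, though less than to spliced ones. A reference enriched k-fold shrinks target enrichment about k-fold. Worse for this draft, a drug that halved binding to both RNAs would seem to do nothing.

Each amplicon needs its own background, obtained as follows.

1. Split every treated and untreated lysate into input, specific IP, and control IP. Use the same amount of a matched irrelevant antibody for the control. For a tagged subunit, use the tag antibody on cells without the fusion.
2. Assay all amplicons in all fractions. Include two or three intronless mRNAs as test transcripts, with no-RT reactions.
3. Compute percent input = 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP. Always use that condition's own input.
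4. Divide specific by control percent input for the same amplicon. This is the essential correction. Show both recoveries, and compare conditions using log ratios from biological replicates.
5. When a control is below the quantification limit, substitute the limit and give enrichment as a minimum. Compare targets by percent input, since tiny denominators are unstable.
6. Repeat after confirmed depletion of the subunit, because a control antibody cannot expose cross-reactivity. Genuine recovery should drop.
7. Describe any target-to-histone ratio as a preference for spliced RNA.

The original conclusion may survive. Reports are mixed, some intronless transcripts look negative in qualitative assays, and crosslinking does not establish how large the bias is in qPCR. He can call his histone mRNA a negative if its recovery is close to the control IP and does not respond to depletion.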